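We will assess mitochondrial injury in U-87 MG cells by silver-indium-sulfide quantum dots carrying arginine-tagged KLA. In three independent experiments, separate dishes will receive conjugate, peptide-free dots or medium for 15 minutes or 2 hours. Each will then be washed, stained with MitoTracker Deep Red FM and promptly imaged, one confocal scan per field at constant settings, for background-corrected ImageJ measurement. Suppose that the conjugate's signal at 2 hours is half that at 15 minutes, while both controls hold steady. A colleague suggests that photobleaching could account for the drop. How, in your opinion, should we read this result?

The obvious reading is that the conjugate progressively injures mitochondria. MitoTracker Deep Red accumulation depends partly on membrane potential, so weaker staining fits the membrane disruption expected from KLA.

Photobleaching could undo that interpretation if the 2-hour samples had received more illumination after staining than the 15-minute samples. That would be a real possibility if one stained dish were imaged repeatedly. Here, however, the dye is added only after treatment, each time point has its own dish, and every field is scanned once at the same settings. The extra incubation therefore adds no light exposure to the dye. Any bleaching during a scan should be similar across groups, and both controls remain steady under that same procedure.

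The mitochondrial interpretation holds. The halved signal indicates that the conjugate reduces mitochondrial dye accumulation between 15 minutes and 2 hours, consistent with depolarisation and injury, although it is not a calibrated halving of membrane potential. The steady peptide-free dots tie the effect to the attached arginine-tagged KLA.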